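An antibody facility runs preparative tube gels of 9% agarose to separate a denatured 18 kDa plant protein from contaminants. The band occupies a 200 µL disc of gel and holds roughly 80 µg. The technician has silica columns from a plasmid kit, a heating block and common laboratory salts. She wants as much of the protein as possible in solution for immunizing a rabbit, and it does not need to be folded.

**1. Where would an ordinary DNA extraction lose most of this protein?**

It would probably remain on the column. Protein melted out of agarose binds silica but then resists elution, perhaps because heating oxidizes it into crosslinked aggregates. A thiol added before heating greatly reduces this loss, whereas even 2% DTT supplied only in the eluent leaves recovery poor.

**2. How should she process the disc?**

She should add 2.0 mL of 7.5 M NaI and 0.8 mL of 3.75 M NaCl, making 3.0 mL at 5 M NaI and 1 M NaCl. The agarose is then 9% divided by 15, or 0.6%, safely below the 0.8% above which recovery falls. Next comes the crucial addition of 30 µL of fresh β-mercaptoethanol or 30 mg of DTT, while the tube is still unheated. She should bring the pH just below 5, which modestly improves binding of a protein this small.

She then heats only until the disc dissolves and spins the liquid through in portions. She rinses with absolute ethanol, since water or 70% ethanol would strip the protein, and elutes with 0.1% SDS in 20 mM Tris at pH 8. Water or Tris alone will not release it. If SDS is unwanted, 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5 works somewhat less efficiently.

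**3. How can she tell whether it worked?**

Evidence for the size of the benefit is limited, so she should process a known amount with and without reductant. She should run equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE beside an input dilution series. Protein in the flow-through calls for more salt or lower pH. Protein absent from all the collected fractions is probably still bound, so she should check the reductant's freshness and timing and use SDS elution.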